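A splicing reporter is meant to reveal whether a short sequence changes where RNA is cut and joined. Candidates are judged against a supposedly neutral insert. If that insert contains an overlooked motif that suppresses a splice site, real suppressors appear to do nothing. Matching a reference shows inactivity only when the reference is itself inactive.

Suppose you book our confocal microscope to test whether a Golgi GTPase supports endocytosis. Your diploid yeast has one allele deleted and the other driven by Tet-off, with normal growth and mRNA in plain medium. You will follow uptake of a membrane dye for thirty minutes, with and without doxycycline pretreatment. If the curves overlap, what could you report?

Your untreated sample, like that insert, is a construct whose neutrality is assumed. If rebuilding the locus has already slowed uptake, both curves could be equally abnormal, and reporting no role would discard a real function. Overlap alone shows only that repression makes no detectable difference to this strain.

Conditional strains can lose part of a gene's function without any repressor, even when mRNA and growth look right. We therefore ask you to bring the wild-type parent too, plus an add-back carrying the gene with its native promoter and terminator, using roughly 1 kb on each side. Image all three in the same session, with and without doxycycline. If untreated uptake is slow and the add-back restores it, report that the gene affects endocytosis, after confirming this in an independent transformant.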